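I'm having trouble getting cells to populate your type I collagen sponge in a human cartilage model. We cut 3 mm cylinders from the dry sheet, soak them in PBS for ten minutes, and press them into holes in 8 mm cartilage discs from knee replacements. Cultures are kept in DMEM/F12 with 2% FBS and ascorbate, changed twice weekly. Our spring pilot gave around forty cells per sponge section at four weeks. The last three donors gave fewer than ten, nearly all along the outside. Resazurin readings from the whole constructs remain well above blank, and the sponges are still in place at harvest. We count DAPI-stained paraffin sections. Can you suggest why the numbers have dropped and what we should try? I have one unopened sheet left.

My best bet is that your recent donors have fewer cells able to migrate, and 2% FBS gives them little encouragement. Resazurin won't reveal this because the cartilage dominates the signal. Keep your last sheet sealed while you check these causes, likeliest first.

- Osteoarthritic tissue varies widely in outgrowth, even within one knee. Compare site, grade and time to culture with your pilot, since worn regions often release more cells than smooth ones. Check for a changed serum lot too, and try 10% FBS.

- The hole's edge may be dead, especially if your punch has dulled since spring. Use a new one, keep the tissue wet, and run live/dead on a cross section after two days. A dead rim much beyond 100 to 200 µm suggests handling damage.

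- The sponge may be in place without touching the wall, or its pores may be crushed. Measure a wet cylinder, as collagen can shrink. Cut it about 0.5 mm wider than the hole, soak it in serum-containing medium for an hour or until free of air, and ease it in.

- The opened sheet may have deteriorated in humid storage. Suspect this if it wets slowly or fails to spring back.

First, recut pilot and recent blocks at the same thickness and central depth, since glancing sections exaggerate infiltration. Look for gaps, collapsed pores and sponge lost from the slide. Grade articular surface erosion too, as loosened matrix may have freed more cells in the pilot. That link may not hold in your tissue, so check whether counts follow the grades.

With the next donor, compare 2% and 10% FBS using three or four constructs each, with cartilage fragments on plastic alongside. Also seed about 50,000 chondrocytes directly onto leftover sponge. No fragment outgrowth by two to three weeks points to tissue or medium, while outgrowth with empty implants points to contact or sponge. If seeded cells won't attach, compare a corner of the new sheet.

Should recruitment stay low, try 10 to 50 ng/mL PDGF-BB or brief collagenase treatment of the hole. Preseeding is the most dependable fallback if recruitment isn't your research question.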